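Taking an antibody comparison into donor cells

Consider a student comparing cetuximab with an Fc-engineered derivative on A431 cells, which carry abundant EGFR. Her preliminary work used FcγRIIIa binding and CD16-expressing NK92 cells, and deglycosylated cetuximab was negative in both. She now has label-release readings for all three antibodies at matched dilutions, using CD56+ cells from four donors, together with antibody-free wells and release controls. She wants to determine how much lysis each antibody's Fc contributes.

Primary CD56+ cells can respond to antibody concentrations tens to hundreds of times lower than NK92 cells require. An antibody that looks inert with the cell line may therefore be merely weak. For deglycosylated trastuzumab, expect a curve displaced about 200-fold, reaching roughly 40% of parental lysis by 1 µg/ml. Those sizes are not established for cetuximab, so the student must read them from her own titrations before calling anything background.

She should first express each reading as 100 × (sample − spontaneous release)/(maximum − spontaneous release). From every curve she then subtracts the same donor's lysis without antibody. Subtracting deglycosylated cetuximab instead could remove part of the Fc contribution she seeks.

Next she fits four-parameter logistic curves, checking that the parent has both plateaus, and compares log EC50 values and maxima within donors. A control that is still rising is described by its top-dose lysis and the extra concentration needed for equal lysis. It is silent only where it coincides with baseline. Before attributing any excess to Fc-independent action, she should test F(ab')2 fragments or CD16 blockade, along with antibody-treated targets alone.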